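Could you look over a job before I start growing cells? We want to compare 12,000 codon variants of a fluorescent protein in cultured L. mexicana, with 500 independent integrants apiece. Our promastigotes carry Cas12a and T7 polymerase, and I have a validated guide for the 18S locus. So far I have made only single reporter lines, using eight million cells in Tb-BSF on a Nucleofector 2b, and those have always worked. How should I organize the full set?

Every independent integrant comes from a cell that survived the pulse, took up DNA and repaired the target with your donor. Cutting helps about 25-fold, but delivery still limits you. Lonza's Basic Parasite Nucleofector kit adds roughly 20-fold over Tb-BSF, bringing efficiency to about 1%.

You need six million integrants. That would take over a thousand of your usual transfections, or six kit cuvettes holding 10⁸ cells each. Order twelve.

1. Per cuvette, heat-sterilize 10 µg of linearized donor with 10 µg of crRNA template in 20 µL of water.
2. Wash 10⁸ cells in Tb-BSF, resuspend in 100 µL of kit reagent, and add the DNA.
3. Pulse once in the kit's cuvette with X-001.
4. Recover in 20–50 mL. After six hours, select for the donor while maintaining Cas12a selection.
5. Subculture at 10⁷/mL, carrying more than six million viable transfectants.

The kit's advantage rests on one laboratory's work, so pilot one cuvette by limiting dilution before appreciable growth. Divide −ln(fraction of empty wells) by input cells per well, and recalculate your cuvette number from that efficiency.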